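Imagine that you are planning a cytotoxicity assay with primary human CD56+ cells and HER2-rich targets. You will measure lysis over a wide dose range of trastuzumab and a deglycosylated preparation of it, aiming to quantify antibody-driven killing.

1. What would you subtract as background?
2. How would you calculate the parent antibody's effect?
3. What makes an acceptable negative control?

1. Most people would subtract the deglycosylated signal. However, such material can trigger killing at high doses, so subtracting it can understate the parent's activity. Use effectors plus targets without antibody.

2. Within each donor, subtract that no-antibody lysis from the parent's lysis at every dose.

3. It must be inactive in your assay. Residual killing is known for one preparation, with its cause unresolved, so titrate your lot in about three donors. Keep it only at doses where it matches baseline in all of them while the parent kills.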